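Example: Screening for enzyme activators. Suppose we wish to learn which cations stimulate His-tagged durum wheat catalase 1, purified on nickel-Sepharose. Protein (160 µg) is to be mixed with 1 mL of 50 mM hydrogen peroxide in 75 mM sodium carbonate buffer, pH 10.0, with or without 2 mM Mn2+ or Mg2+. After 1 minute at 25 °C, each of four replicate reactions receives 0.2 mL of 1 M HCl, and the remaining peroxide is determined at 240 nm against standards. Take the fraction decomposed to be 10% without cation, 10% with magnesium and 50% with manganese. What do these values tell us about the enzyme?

I start with what this assay assumes. Peroxide disappearance measures catalase in the usual neutral phosphate buffer because peroxide is stable there and little else consumes it. Does that still hold in carbonate at pH 10 with manganese present?

I don't think it does. Manganese in bicarbonate/carbonate solution catalyses peroxide disproportionation by itself. At this pH, peroxide also readily oxidises Mn(II) to higher oxides, which are excellent decomposition catalysts. Magnesium has no comparable redox chemistry, so its lack of effect cannot control for this.

Could that be enough? The tube holds 50 µmol of peroxide, and the extra loss is 20 µmol. With 2 µmol of manganese, each ion need only destroy ten molecules in a minute, a modest demand under these conditions. The metal could easily account for the whole difference. Manganese products might also absorb at 240 nm, but that would make more peroxide appear to remain, so it cannot explain the increase.

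These values therefore do not show that manganese activates the enzyme, and I expect much of the loss to persist with no protein at all. Magnesium shows no stimulation here, although even the 10% baseline needs a buffer blank before I credit it to catalase. I would run each condition without enzyme and with heat-inactivated enzyme, using identical timing and quenching. I would then repeat near pH 7 in carbonate-free buffer with less manganese, claiming activation only if the blank-corrected rate rises.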